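When does an unstained sample still contain the target? In hybrid fruit flies, a standard antibody recognizes only one parent species' version of the germ cell marker Vasa. Young germ cells displaying just the other version go uncounted.

Similarly, antithrombin binds only some of the structures carrying 3-O-sulfate in the sugar chain heparan sulfate. Deleting one enzyme can abolish that binding while most of the modification remains. Each probe reports a subset that is mistaken for the whole.

Exercise.

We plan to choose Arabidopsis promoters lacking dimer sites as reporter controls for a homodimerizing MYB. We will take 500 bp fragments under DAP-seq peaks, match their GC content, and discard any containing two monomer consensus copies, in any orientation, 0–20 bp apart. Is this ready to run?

Solution. The filter certifies absence using one recognition pattern, so differently built targets will slip through. The consensus corresponds to the antibody, and an unconventional site to the other parent's Vasa. Some "controls" could bind dimers well.

The plan needs another step. In tight MYB dimers, one half-site can lose its resemblance to the monomer motif, even in the commonest dimeric site. Learn unconstrained dimer matrices by SELEX with this full-length protein, and scan the peaks at p = 0.00001. Check that changing an altered half's informative bases sharply reduces matches, then also discard fragments matching the validated matrices.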